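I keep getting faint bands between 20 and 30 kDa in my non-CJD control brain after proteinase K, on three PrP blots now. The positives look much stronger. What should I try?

Incomplete digestion of normal PrP is likeliest. Try fresh proteinase K at 50, 100 and 200 µg/ml for an hour at 37°C with shaking, using well dispersed homogenate in detergent buffer, matched protein input and no protease inhibitors. Use the lowest dose that clears the control while preserving the positives. If you use 1E4, compare with 3F4, since 1E4 may show faint bands in non-CJD brain after mild digestion and long exposure.

On that gel, leave empty lanes between controls and positives to exclude spillover. Also run PK alone, since it can give a cross-reacting band near 29 kDa, and probe a duplicate control strip with secondary only. Bands there call for a secondary adsorbed against human IgG.

If a PrP triplet survives all this, homogenise a new piece with disposable tools, alongside a second negative brain. Should it persist only in the original brain, send that case to your reference centre.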